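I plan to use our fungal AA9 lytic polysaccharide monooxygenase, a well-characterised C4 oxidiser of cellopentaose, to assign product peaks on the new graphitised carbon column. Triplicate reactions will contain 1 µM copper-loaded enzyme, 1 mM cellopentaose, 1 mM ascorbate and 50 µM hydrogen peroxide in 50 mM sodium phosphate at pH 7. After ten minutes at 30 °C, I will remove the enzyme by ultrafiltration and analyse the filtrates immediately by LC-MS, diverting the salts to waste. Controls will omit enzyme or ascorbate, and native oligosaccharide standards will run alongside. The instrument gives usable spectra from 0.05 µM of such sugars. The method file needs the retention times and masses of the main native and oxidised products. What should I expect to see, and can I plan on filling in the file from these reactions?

Cleavage with C4 oxidation leaves one native fragment and one bearing a ketone at its nonreducing end. From cellopentaose, that should mainly give cellotriose with oxidised cellobiose, and cellobiose with oxidised cellotriose, in proportions set by how your enzyme binds. The ketones hydrate readily in water, so each oxidised product can appear either 2 Da below or 16 Da above its native counterpart.

There should be plenty to detect. Ascorbate supplies the electron that primes the copper, and each peroxide molecule can support about one cleavage, giving up to roughly 50 µM of each fragment class, with perhaps a little more from dissolved oxygen. Even a tenth of that is a hundred times your detection limit. Peroxide can inactivate these enzymes, but you are asking for only fifty turnovers with a twentyfold excess of substrate to protect the active site. Most of the cellopentaose will remain.

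C4-oxidised sugars decompose in strong alkali, but your neutral reactions and immediate analysis avoid that. Phosphate could suppress ionisation, but it goes to waste before the retained sugars elute. Short oligosaccharides contaminating the substrate, or products of ascorbate chemistry, will be exposed by your controls. On graphitised carbon, anomers may give split peaks and oxidised products may overlap native ones, although the standards and extracted ion traces should sort those out.

As sodium adducts, cellobiose and cellotriose should appear at m/z 365.11 and 527.16, with residual cellopentaose at 851.26. The oxidised dimer should give 363.09 and 381.10 for its ketone and hydrate, and the oxidised trimer 525.14 and 543.15. Those hydrates have the same nominal masses as potassium adducts of the native sugars, so compare them with what your native standards produce at those masses.

I am confident that you will see the main products, though their relative heights and retention times must come from the run. Go ahead with the reactions as written and plan on filling in the method file from them.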